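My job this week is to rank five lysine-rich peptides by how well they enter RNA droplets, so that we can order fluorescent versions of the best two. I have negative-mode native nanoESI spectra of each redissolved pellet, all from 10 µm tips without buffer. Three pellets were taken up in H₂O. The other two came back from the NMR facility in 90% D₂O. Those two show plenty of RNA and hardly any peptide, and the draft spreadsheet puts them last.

My bottom two are also my only D₂O samples, so this ranking may just sort solvents. In negative mode, heavy water can wipe out a peptide's peaks and leave RNA standing, probably because sodium adduction fragments the signal into many weak peaks.

Before ordering anything, I will remake those two pellets and split each between H₂O and 90% D₂O. I will hold concentration and tip size fixed, collect both polarities from each tip without retuning, and run replicates. For each component and polarity, I will divide the tallest peak's signal-to-noise in H₂O by that in D₂O. A much larger peptide ratio in negative mode, with more adducts about 21/z or 22/z apart, would implicate the solvent. If nothing survives to count, I will add 10, 25 and 50% D₂O.

Tips near 1 µm or ammonium acetate might recover some signal from the old samples, but partial recovery cannot support a ranking. Nor is the effect characterized well enough to supply a correction factor. Even in H₂O, peptide can mask RNA, so I will rank all five by quantitative NMR and use the mass spectra to confirm identities.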